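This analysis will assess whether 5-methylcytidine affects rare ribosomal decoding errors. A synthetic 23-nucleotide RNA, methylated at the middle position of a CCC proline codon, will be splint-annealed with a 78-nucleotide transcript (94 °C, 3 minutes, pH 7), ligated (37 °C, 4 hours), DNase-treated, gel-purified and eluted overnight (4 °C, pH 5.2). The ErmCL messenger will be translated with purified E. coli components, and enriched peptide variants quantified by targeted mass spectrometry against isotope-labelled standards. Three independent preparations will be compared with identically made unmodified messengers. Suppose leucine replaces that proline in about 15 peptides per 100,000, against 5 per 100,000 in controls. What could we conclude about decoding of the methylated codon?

The methylated base must reach the ribosome chemically intact for this comparison to measure decoding. Hydrolytic deamination converts 5-methylcytidine into 5-methyluridine, which pairs like uridine. At the middle position of CCC, that produces the equivalent of CUC, a leucine codon. The excess to be explained is only 10 peptides per 100,000, so conversion of about one extra messenger in 10,000 would suffice.

The RNA first spends three minutes at 94 °C, unpaired and exposed to water. Taking single-stranded DNA as a rough guide, cytosine deaminates at about 2 × 10⁻⁷ per second near this temperature, and 5-methylcytosine several times faster. Over 180 seconds, that gives roughly 4 conversions per 100,000 for cytidine and 10 to 20 for 5-methylcytidine, closely matching both supposed values. The hours at 37 °C should add much less, and the cold elution very little despite its mild acidity. Any 5-methyluridine introduced during synthesis would add to the total.

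The altered molecules then ligate and migrate with the rest, and the ribosome reads them correctly as leucine. Mass spectrometry cannot distinguish that peptide from one made by misreading. Identically made controls do not cancel the effect, because methylation itself accelerates the reaction, and independent preparations would simply reproduce it.

The result would therefore show more leucine-containing peptide, but would not establish that methylation increases decoding errors. Deamination during annealing could account for the whole difference and is the likelier explanation. The messengers should be remade with gentle annealing and compared with portions held at 94 °C for increasing times. An excess that grows with heating and largely vanishes without it would indicate damage. Any remaining excess could be credited to decoding only after 5-methyluridine in the finished RNA was shown to be well below one per 10,000 molecules, for example by sensitive nucleoside mass spectrometry.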